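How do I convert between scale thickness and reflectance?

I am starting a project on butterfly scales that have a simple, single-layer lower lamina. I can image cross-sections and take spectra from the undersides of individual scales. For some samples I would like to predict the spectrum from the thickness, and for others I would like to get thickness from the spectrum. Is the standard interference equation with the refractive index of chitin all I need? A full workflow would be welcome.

You also need an empirical calibration. Observed peaks and troughs typically sit 40–80 nm redward of those calculated from sections, so the bare equation predicts colors that are too blue and returns thicknesses that are too large.

1. Image the lamina edge-on. Tilt the stage until the visible face flips from upper to lower at your measuring site, which puts you within about 5°. Collect at least twelve readings over three scales, treating cover and ground scales separately.
2. Compute the ideal spectrum. Its maxima are at λ = 2nd·cosθ/(m + ½), with n = 1.56, thickness d, internal angle θ and integer m. Average over your thickness readings and illumination cone. An NA of 0.5 shortens the wavelengths by about 2.5%.
3. Move every peak and trough 40–80 nm toward the red, and report that range. This is the step that most affects your answer.
4. For the reverse conversion, take 20–25 nm off the spectrally fitted thickness to estimate what a section would show.
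5. Replace those defaults with your own. Gather paired sections and spectra at several thicknesses, fit either a wavelength offset or a thickness offset, and test it on withheld specimens. The defaults come mainly from nymphalids on one setup, and reports from elsewhere are mixed.

A steady shift does not by itself mean you sectioned badly. Residual tilt hides about 1 nm, allowing for metal coating enlarges the mismatch, and fixing it through the index takes an implausible 1.75. The cause remains open. Do investigate erratic offsets or a wrong spectral shape. Index-matched oil will suppress the structural color and expose any pigment.

These figures cover laminae of 90–260 nm at wavelengths of 400–700 nm. They are untested for multilayer or ridge reflectors and will not give you whole-wing color, which also involves pigment and stacking. A lamina with a steep thickness gradient may have no clear peak.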